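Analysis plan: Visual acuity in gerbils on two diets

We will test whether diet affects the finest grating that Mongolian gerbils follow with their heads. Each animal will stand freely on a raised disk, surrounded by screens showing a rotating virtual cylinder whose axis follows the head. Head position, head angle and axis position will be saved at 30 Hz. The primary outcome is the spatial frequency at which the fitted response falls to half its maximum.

We will deliberately slow the axis by averaging the preceding 20 head positions, leaving rotation and scored angles untouched. Prompt corrections can mimic looming, provoking a jump that shifts the axis and startles the animal anew, potentially lowering apparent acuity. Smoothing chosen only for camera noise could leave this cycle running.

Because support is limited to informal observations in mice, live gerbils will determine the setting. We will inspect pilot traces for alternating shifts and jumps, extend the window until they cease, and then freeze it for both diets.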